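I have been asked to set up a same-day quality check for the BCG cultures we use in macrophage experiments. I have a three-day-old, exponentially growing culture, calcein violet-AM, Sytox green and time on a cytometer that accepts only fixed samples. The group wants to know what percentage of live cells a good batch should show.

My first instinct is to pass anything above 60%, allowing for a waxy envelope that excludes calcein and a fixative that makes cells leak. But calcein loads well into mycobacteria, and both stains survive formaldehyde. That allowance would let ageing cultures through. I should start by expecting about 90–95% calcein-only and no more than 5% Sytox-only.

I will stain for an hour at 37°C in darkness, pellet, and fix in buffered 4% formaldehyde for 30 minutes.

The gate needs the most thought. Unstained cells can give me the calcein threshold, but they lack the faint Sytox background of stained live cells. I will therefore draw the Sytox boundary around the entire live cluster in my untreated, dual-stained tube. Heat-killed cells given both dyes will locate the dead gate.

If a batch still reads 65%, with most of the remainder double-positive, I will ask how old it is.

My expectation comes from one laboratory's work with *M. tuberculosis* H37Rv, so before setting a BCG pass mark I will check several young cultures and known live/killed mixtures.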